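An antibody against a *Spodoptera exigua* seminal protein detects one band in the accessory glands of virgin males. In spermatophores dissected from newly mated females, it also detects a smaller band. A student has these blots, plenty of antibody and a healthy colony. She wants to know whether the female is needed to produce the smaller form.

The right experiment follows from the history of the sample.

The protein leaves the gland, mixes with other male secretions and is packaged while in contact with the female. A fragment in a dissected spermatophore could therefore come from either partner's protease. Rinsing cannot reverse a cut, and faster dissection cannot erase contact during formation. The intact gland band does not decide the matter, because the protein might meet an active male enzyme only during ejaculation.

We therefore need a spermatophore assembled away from the female. It might seem that stopping copulation could yield only an unfinished one. In this species, however, a male that has started goes on to complete it alone. That gives the procedure:

1. Pair virgins in the dark period and note when they couple.
2. At five minutes, gently separate them and remove the female.
3. Leave the living male in a clean container until his spermatophore is finished. Establish the wait with a few pilot pairs, noting when growth ends and whether the bulb, neck and filling resemble those of fresh natural specimens.
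4. Collect it with clean forceps, rejecting anything torn or partial.
5. Snap-freeze promptly, keeping the delay constant, and extract with protease inhibitors.
6. Blot it beside virgin accessory glands, natural spermatophores and virgin tracts of both sexes.

If the smaller band appears in the external spermatophore, cleavage does not require residence in the female, and a male protease is the likely cause. Such cleavage is known for one accessory gland protein, so this sample must never be treated as a guaranteed intact control. The virgin gland is the reference for the protein before transfer.

If the band appears only in natural spermatophores of similar age, a female contribution becomes plausible. Neither outcome is proof, since brief coupling could leave female traces and external spermatophores may differ in untested ways.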